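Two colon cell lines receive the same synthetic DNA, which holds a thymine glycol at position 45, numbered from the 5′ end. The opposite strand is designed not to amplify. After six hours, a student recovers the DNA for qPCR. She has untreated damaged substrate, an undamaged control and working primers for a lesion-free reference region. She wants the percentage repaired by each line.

**1. Where should her test primer end, and why?**

It should end opposite position 44, with an A facing the lesion as its second-to-last base. Stopping before the lesion seems natural, but polymerase leaks through often enough to hide modest repair. Reaching one base past it holds damaged DNA back by some five to six cycles. Because this optimum may not hold in every sequence, she should compare ends opposite 46 through 43 on her pure templates.

**2. Would a high-fidelity polymerase improve the measurement?**

No. She needs non-proofreading Taq. A proofreading enzyme erases all but about a cycle of the separation, possibly because it removes the primer's discriminating end. Wholly unrepaired DNA would then look about half repaired.

**3. How does she convert Ct values into percentages?**

She subtracts reference Ct from test Ct for each sample, then subtracts the undamaged control's difference to obtain ΔΔCt. If doubling is nearly perfect, f = 2^(−ΔΔCt). The same calculation on untreated substrate gives background b, and percent repair is 100 × (f − b)/(1 − b).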